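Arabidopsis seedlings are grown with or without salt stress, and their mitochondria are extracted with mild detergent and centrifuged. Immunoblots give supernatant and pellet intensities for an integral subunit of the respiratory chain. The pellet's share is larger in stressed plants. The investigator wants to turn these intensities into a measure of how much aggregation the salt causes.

Measure the pellet share twice, sonicating half of each detergent extract on ice before spinning both halves identically. The reason follows from what sediments.

Let S be dissolved protein, D be sedimenting material that sonication disperses, and R be resistant material. The total is T = S + D + R.

With equivalent loading, pellet/(pellet + supernatant) without sonication is U = (D + R)/T. Salt could raise U entirely through D, and replication would merely estimate that same sum more precisely.

Sonication transfers D to the supernatant, giving Q = R/T. Hence U − Q estimates the dispersible share, and Q(stressed) − Q(control) estimates the gain in resistant material. A reproducibly positive gain supports aggregation.

This reasoning assumes adequate dispersal without loss. Increase pulses until Q plateaus, checking that a known aggregate still pellets, soluble matrix and unaffected membrane markers are extracted, and fractions sum to input.

D can contain both weak aggregates and undissolved membrane, so release does not establish native folding. Evidence is too narrow to supply a standard ratio of Q to U, so measure both.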